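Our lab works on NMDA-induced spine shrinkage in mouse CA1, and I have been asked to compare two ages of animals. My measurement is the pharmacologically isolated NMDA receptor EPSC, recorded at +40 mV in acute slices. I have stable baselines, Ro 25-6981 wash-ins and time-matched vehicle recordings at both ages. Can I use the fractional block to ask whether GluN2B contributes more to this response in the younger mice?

A hasty report would call the blocked fraction the percentage of receptors containing GluN2B, although mixed GluN2A/GluN2B receptors are only partly inhibited. Your drug choice is sound, however. Ro 25-6981 misleads when the endpoint is shrinkage triggered by agonist binding without ion flow, because that signal survives the drug. Your endpoint is current, which is exactly what it reduces. Go ahead and calculate 1 − (amplitude in drug / baseline amplitude), account for rundown using the vehicle recordings, and compare ages with mice as replicates.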